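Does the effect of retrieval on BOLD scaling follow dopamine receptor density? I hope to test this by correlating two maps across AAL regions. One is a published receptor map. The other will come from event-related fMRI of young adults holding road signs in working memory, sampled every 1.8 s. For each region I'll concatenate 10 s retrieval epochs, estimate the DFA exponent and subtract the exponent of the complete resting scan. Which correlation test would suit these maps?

Best answer: Your subtraction has concatenated epochs on one side and a complete scan on the other. In visual working-memory data like yours, joining phase-locked epochs generally lifts the exponent above its intact-run value, while segmenting and shuffling lowers rest slightly. Together these changes remove most of the task-rest gap. Your map would therefore mix processing with retrieval, and no correlation test can separate them.

Rebuild the map first. Keep the retrieval epochs in order, and make an equally long resting series from shuffled, nonoverlapping 10 s pieces. Apply quadratic DFA with windows from both ends, average the fluctuation functions across sessions per region and condition, and fit all slopes over identical small scales. Show the global difference alongside the regional ones, which can be much larger.

The resting pieces differ in order and gaps, so the match may not remove every processing effect. Call the result a map of condition differences. Then correlate retrieval minus shuffled rest with receptor density, using Spearman's coefficient and a null model that preserves spatial autocorrelation.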